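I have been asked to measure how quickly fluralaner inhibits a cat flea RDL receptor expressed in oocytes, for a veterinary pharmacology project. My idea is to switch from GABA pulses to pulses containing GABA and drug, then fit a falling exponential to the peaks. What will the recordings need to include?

My fit assumes that peaks only fall. Yet on unexposed wild-type Drosophila RDLac, the related lotilaner at 100 nM raises the first 1 μM GABA peak by roughly 30% on average, then inhibits the second. Whether fluralaner does this on flea receptors is an open question, and a preincubation IC50 won't tell me.

I'll establish a stable low-GABA baseline in fresh cells, co-apply at least twice without preincubation, and average each normalized pulse over about ten cells. If peak one exceeds an inactive control's, I'll report it separately and fit only the later decline.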